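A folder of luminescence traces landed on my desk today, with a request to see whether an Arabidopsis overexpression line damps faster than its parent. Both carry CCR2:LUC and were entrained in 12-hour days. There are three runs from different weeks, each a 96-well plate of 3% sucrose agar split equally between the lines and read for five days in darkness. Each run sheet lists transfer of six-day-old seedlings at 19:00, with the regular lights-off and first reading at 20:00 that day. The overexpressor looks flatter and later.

Flatter and later makes me check the dates, because that pattern can appear when seedlings go through extra light/dark cycles in their wells before recording. Here, transfer came an hour before the first reading in every run. Neither line had any such cycles, so there is no waiting effect to untangle and no reason to request a pilot on holding time. I can do the ordinary comparison.

First, I'll match the wells to the plate maps and plot every raw trace, looking for empty wells and instrument faults. A living seedling with a flat trace stays in the data.

Second, I'll fit all traces by FFT nonlinear least squares, with identical detrending and settings. Hours 24 to 120 give me a shared window containing at least three cycles.

Third, I'll summarize timing for each line in each run. That means average period, its standard deviation as the measure of precision, and phase at the second circadian peak. I'll read phase alongside period, since a longer period could account for a late peak.

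Fourth, I'll summarize strength as I normally do, with the percentage of seedlings that cannot be fitted and the mean relative amplitude error. If any fits fail, I'll also show the mean with those seedlings scored as 1. For damping itself, I'll divide each seedling's peak-to-trough amplitude in the last full cycle of the window by that in the first. A smaller ratio means faster decay.

Fifth, I'll estimate the differences between lines with confidence intervals, treating run as a block, and see whether all three runs point the same way.

If the overexpressor consistently loses amplitude sooner, I'll report that this line damps faster than its parent in darkness on sucrose. The existing recordings are suitable for answering the question, so I can start fitting this afternoon.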